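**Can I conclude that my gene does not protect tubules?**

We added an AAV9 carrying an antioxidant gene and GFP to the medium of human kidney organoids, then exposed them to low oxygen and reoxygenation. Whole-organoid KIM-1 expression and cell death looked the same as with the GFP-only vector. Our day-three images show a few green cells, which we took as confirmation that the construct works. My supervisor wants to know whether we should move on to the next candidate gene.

**Best answer:** You cannot tell yet. If only a few cells express the gene, even strong protection within them will vanish in a whole-organoid average. Your likeliest obstacle is AAV9, which is often ineffective when added to human kidney cultures. AAV6 can give expression across nearly the entire organoid, so try it before adding more vector or waiting longer.

Obtain the same GFP cassette in AAV6, AAV2 and AAV9. Estimate cell numbers from dissociated sibling organoids, and dose intact ones at 100,000 vector genomes per cell. Three days later, measure the positive fraction of live single cells, using untreated organoids to place the gate. Section a few and co-stain with LTL to see whether proximal tubules are reached, including those in the centre. Do not skip this, as the case for AAV6 in organoids rests on limited imaging.

Then move your gene into the winning capsid, confirm its expression and find the smallest sufficient dose that does not itself raise KIM-1 or kill cells. Repeat the oxygen challenge under those conditions before dropping the candidate.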